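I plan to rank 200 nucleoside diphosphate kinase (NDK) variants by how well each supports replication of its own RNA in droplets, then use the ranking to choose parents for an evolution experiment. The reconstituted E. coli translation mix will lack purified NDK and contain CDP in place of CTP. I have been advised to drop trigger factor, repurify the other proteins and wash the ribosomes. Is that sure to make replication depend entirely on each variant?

No. It lowers the background, but some remains. Trigger factor preparations can carry high NDK-like activity that survives stringent repurification, and background CTP production would flatter weak variants. Omitting the chaperone removes whatever it brings, although if that contaminant is adenylate kinase, CDP conversion might not fall. Droplets still make enough Qβ replicase for long-term replication without it. So leave it out, run the other proteins through two successive affinity columns in stringent buffer, and wash the ribosomes with salt and detergent. Choose parents that clearly outperform a control RNA encoding no active NDK.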